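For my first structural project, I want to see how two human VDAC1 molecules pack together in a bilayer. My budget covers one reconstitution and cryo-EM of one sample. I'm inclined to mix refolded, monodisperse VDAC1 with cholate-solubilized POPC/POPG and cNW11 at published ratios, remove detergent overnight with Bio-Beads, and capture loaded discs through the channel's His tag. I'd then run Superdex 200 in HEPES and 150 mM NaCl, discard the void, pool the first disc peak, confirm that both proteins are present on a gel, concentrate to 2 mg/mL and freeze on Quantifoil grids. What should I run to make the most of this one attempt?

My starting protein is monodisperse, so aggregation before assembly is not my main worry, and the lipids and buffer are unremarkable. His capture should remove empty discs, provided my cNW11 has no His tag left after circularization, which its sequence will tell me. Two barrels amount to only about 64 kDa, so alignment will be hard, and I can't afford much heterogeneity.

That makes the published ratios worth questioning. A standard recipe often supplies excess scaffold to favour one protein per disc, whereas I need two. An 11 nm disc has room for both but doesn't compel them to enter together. Even if pairs form, I need to know where to collect them. Is there any reason for them to be in the first peak? The column responds to size and shape, and a circular belt caps the perimeter. A second barrel adds almost nothing outside the membrane, while its wall and water-filled pore take the place of dozens of lipids. Two barrels of 4 to 5 nm would also span nearly all of a bilayer about 9 nm wide. The result could be an oval, lipid-poor particle that elutes after a disc with one channel. Geometry makes that plausible without proving it, so I should measure occupancy before choosing.

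I'll reconstitute with about one channel per scaffold and correspondingly less lipid, then save the early and late Superdex peaks separately. Densitometry against standards of each protein should give a VDAC1-to-cNW11 molar ratio near 0.5 for singles and near 1 for pairs. I'll freeze the fractions closest to 1 at 2 mg/mL and select two-pore classes from the images.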